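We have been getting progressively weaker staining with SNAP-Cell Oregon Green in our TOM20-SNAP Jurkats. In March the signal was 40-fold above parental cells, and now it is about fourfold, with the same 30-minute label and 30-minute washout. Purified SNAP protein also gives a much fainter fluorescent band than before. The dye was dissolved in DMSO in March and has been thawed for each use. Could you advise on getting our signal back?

Start with a fresh vial of dye, as your stock has most likely degraded. The fainter band with purified SNAP protein points to the reagent, and repeated opening lets DMSO absorb water, on top of the light and warmth of each thaw.

Dissolve the new vial in fresh anhydrous DMSO at 1 mM, which is 50 µL for 50 nmol, and mix thoroughly. Store single-use aliquots at -20 °C, dark and with desiccant, and let each reach room temperature before opening. Dilute to your March concentration, or 5 µM, in warm complete medium just before use. Keep your 30-minute label and washout, since they worked before.

To confirm, compare old and new dye side by side on purified protein, TOM20-SNAP Jurkats and parental cells. If the new dye restores both signals, discard the old stock. If both bands stay faint, try fresh SNAP protein with 1 mM DTT and check the scanner settings. If the band recovers but the cells don't, they may also have lost expression, so check with an anti-SNAP blot and thaw an early passage or re-sort.

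Avoid compensating with more old dye, which may just raise background. Treat intensity comparisons across the intervening months cautiously, and record reporter and parental medians alongside calibration beads from now on to catch drift early.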